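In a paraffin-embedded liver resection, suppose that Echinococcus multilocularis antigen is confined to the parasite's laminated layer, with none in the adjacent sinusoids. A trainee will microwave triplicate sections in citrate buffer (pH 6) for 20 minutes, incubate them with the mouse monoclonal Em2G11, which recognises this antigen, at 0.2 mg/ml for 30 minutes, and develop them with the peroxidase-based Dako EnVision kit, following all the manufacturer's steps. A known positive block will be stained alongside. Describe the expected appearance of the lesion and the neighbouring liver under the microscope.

I expect colour to form wherever Em2G11 holds the peroxidase polymer, so I first ask whether its target will survive preparation. Em2 is a carbohydrate-rich antigen built into the acellular laminated layer. It should tolerate paraffin processing and citrate heating, and there would have to be extensive loss or displacement to change the pattern. That seems unlikely for fixed structural material, and the positive block will reveal a failed run.

Next I wonder whether the liver could produce colour without the primary antibody. Red cells, granulocytes and Kupffer cells can show peroxidase activity, which could look like antigen in the sinusoids. However, following all the manufacturer's steps includes the peroxidase block, and fixation and heating reduce that activity further. Liver is also rich in biotin, but EnVision uses a biotin-free polymer, so that source of background does not apply. The antibody concentration is fairly high and might leave a slight haze, but it would take strong, discrete deposits to mimic parasite material, and I have no particular reason to expect them. Bile or lipofuscin may look yellow-brown, although their location in canaliculi or hepatocytes distinguishes them, and they would remain on a section without primary antibody.

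I therefore expect strong, sharply outlined staining of the laminated layer, appearing as thin, wavy or folded bands around multiple irregular vesicles and as collapsed fragments within the lesion. These will be brown with DAB, or red if the kit uses AEC. Given the stated antigen distribution, the surrounding necrosis, inflammatory cells, fibrous tissue, hepatocytes and sinusoids should have no specific staining, showing just the blue haematoxylin counterstain if one is applied. All three sections should share this pattern, and the positive block should show similarly strong laminated layer staining.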